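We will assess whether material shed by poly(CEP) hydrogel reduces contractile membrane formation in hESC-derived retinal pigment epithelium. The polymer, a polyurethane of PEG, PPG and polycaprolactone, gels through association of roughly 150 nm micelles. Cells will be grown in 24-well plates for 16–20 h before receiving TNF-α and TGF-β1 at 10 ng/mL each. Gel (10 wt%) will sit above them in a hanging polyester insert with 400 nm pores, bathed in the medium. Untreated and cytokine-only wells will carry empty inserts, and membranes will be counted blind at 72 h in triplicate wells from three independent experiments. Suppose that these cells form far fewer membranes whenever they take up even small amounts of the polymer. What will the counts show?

The reading depends on whether polymer can reach the cells, since the gel itself never touches them. This gel is held together by physical association between micelles, so contact with excess medium will erode its surface and release micelles and free chains. At roughly 150 nm, the micelles are small enough to pass through 400 nm pores, and free chains will pass more easily still.

The insert could slow delivery, but it would have to withhold nearly all the polymer for much of the experiment to hide an effect. That is unlikely. A 10 wt% gel holds about 100 mg/mL, so release of even 1% from a 100 µL portion would put roughly 0.1 mg/mL into a millilitre of medium. Diffusion and ordinary convection should begin carrying material across the short gap within hours, while contractile membranes develop over days. Because small amounts of uptake are sufficient, the cells should receive an effective dose in time.

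Untreated wells will establish the background, and cytokine-only wells will show the full response with an insert present. We will average the triplicates and compare conditions across the three independent experiments.

The counts should show few or no membranes in untreated wells, many in cytokine-only wells, and far fewer in cytokine-treated wells beneath the gel. We will read that reduction as evidence that material shed by poly(CEP) suppresses membrane formation without direct contact between gel and cells.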